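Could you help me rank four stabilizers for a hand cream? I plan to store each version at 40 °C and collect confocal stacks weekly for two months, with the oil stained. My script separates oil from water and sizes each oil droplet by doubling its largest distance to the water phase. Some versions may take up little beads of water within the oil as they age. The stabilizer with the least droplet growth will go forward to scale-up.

Those water beads could pick your winner for you. They are correctly classified as water, so your script stops at them as it would at the droplet's surface. A central bead of diameter d in a droplet of diameter D gives (D − d)/2. A cream whose droplets grow while taking up beads could therefore appear stable.

Begin with the oldest, coarsest stacks for all four stabilizers. Look for water islands within the oil, and step through adjacent slices to see whether they are enclosed or join the surrounding water. If there are none, use your script unchanged.

Otherwise, copy the masks and try reassigning water that is fully enclosed in 3D to oil. Rerun every stabilizer and week the same way. Check the output against manual measurements across whole droplets, ignoring the beads and including bead-free stacks as controls. Beads cut by the stack edge will escape filling, so measure those droplets manually and flag the values as estimates. Keep the original masks for oil and water fractions.

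Choose the stabilizer for scale-up from the checked growth curves.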